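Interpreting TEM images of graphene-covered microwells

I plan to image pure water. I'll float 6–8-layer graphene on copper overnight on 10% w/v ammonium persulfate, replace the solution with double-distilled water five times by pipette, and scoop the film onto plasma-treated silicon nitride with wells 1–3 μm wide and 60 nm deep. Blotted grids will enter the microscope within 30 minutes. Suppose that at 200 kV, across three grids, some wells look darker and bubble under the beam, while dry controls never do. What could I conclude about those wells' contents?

The obvious reading is trapped water, since extra material darkens a well and radiolysis makes bubbles. However, concentrated salt solution does both too, and dry controls cannot distinguish the two.

Your etchant is about 0.44 M, and each exchange must leave enough liquid to float the graphene. If roughly a fifth to a half remains each time, five exchanges leave about 0.1–14 mM salt. That is dilute, but a film several micrometres thick drying into 60 nm wells concentrates it roughly a hundredfold, and more if droplets retreat sideways into them. Imperfect seals allow further evaporation in vacuum, so molar concentrations are within reach. Salt also retains water, so the wells that stay wet may be the saltiest.

Look for sulfur and copper by EDS or EELS against neighbouring empty wells, use diffraction on any crystals that form, and compare with graphene moved through several large, fresh water baths.

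For now, you can conclude that those wells probably hold aqueous material, but it could be concentrated ammonium sulfate or persulfate solution, and you cannot call it pure water.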